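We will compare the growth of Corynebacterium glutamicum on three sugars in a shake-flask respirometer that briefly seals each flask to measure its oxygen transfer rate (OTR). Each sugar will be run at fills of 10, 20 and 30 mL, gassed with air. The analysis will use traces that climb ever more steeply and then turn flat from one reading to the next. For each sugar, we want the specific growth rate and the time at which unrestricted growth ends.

The start of the plateau will be taken as the end of unrestricted growth.

That reading comes hours too late when OTR rounds gradually into its plateau, as it does for Methylococcus capsulatus on oxygen-poor gas in intermittently sealed flasks. Fitting through such a shoulder also underestimates the growth rate. Our cultures, however, receive air and turn the sharp corner that is usual in air, so there is no slowing stretch to remove.

For each flask, we will plot ln(OTR) against time and fit a straight line from the end of the lag to the last reading before the corner, inspecting the residuals as for any regression. The slope will be reported as the specific growth rate, and ln(2) divided by the slope as the doubling time. We will attribute the plateau to oxygen transfer if larger fills level off lower, near ceilings calculated as the transfer coefficient times the oxygen saturation concentration.

The sugars will be compared using the whole exponential rise up to the corner, with no allowance subtracted.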